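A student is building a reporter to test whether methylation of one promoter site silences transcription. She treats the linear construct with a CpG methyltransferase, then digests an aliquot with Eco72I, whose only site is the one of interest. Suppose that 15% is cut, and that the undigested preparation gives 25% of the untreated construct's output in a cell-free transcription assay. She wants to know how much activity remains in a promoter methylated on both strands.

**1. Can she assume that 85% of the templates are fully methylated?**

No. Eco72I partly cuts sites methylated on either strand alone, so some of those templates survive. The cut fraction is approximately C = N + hH, where N is unmethylated DNA, H is hemimethylated DNA and h is the share of H that is cut.

**2. How should she find the possible composition?**

She should digest unmethylated, top-methylated, bottom-methylated and fully methylated standards with matching flanks, starting at 1.8 units per pmol for 16 hours at 37 °C. The first must be completely cut and the last spared. The middle two give h. Roughly 0.5 is plausible, but the evidence is thin and comes from short duplexes. A matching sample digest then puts incomplete methylation between C and C/h.

**3. Has she demonstrated residual activity?**

She has not. If h is 0.5, between 15% and 30% of the templates are incompletely methylated, and they could account for all the transcription. She should remethylate until C/h is well below the activity she wants to detect.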